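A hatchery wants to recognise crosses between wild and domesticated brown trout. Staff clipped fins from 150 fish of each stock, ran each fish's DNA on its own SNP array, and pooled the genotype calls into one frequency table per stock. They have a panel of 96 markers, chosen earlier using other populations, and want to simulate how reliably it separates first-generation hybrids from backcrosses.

Start with where each frequency comes from. When DNA is mixed before typing, frequency is inferred from signal intensity. Measurement error then adds to squared differences between stocks, and rare alleles may vanish, exaggerating Fst and simulated power.

Here every trout had its own array, and only the calls were combined. Among n successfully called fish, the frequency is therefore a count: p = (2 × AA homozygotes + heterozygotes)/(2n). No pooling error enters this expression. Use the tables as they stand to simulate parents, hybrids and backcrosses, and report the proportion classified correctly.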